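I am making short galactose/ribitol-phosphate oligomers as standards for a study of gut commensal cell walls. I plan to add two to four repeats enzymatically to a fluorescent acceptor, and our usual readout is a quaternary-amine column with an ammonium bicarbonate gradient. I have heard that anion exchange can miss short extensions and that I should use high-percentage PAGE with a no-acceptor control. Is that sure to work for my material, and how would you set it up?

It is the right first choice, but it is not guaranteed for your material. The gel clearly reveals hidden extension for the galactose/glycerol-phosphate repeat built by Cps7D. It separates by size and charge whatever happens on a column, so I expect it to help with your oligomers as well.

In the Cps7D system, on CarboPac PA100 with NaCl at pH 8, galactose moves a short tagged acceptor earlier and glycerol-phosphate moves it later. These shifts roughly cancel, and at least five repeats can be added with little change in retention. Whether your repeat, column and eluent produce the same balance is unsettled, so treat a stationary peak as inconclusive.

I would proceed this way.

1. Make up the full reaction and an identical one lacking acceptor, and reserve some unreacted acceptor. Do not skip the acceptor-free reaction, since any untagged polymer that the enzyme makes from scratch will stain too.
2. Combine 10 µl of each sample with 10 µl of 2 M sucrose as a starting point for loading.
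3. Separate the three samples together on a 25% polyacrylamide gel.
4. Stain with Alcian blue/silver and look for new products that require the acceptor. These are your evidence of extension, even when the chromatogram is unchanged.
5. If the gel shows none, incubate the acceptor with each donor separately and look for an HPLC shift before concluding that the enzyme is inactive. A single transfer has no second addition to offset it.

Because you are making standards, do not assign their lengths from the bands. Even for the glycerol-phosphate repeat, the gel's resolution at one to five repeats is not established, so exact lengths need a separate measurement such as mass spectrometry.

Run the three lanes on your first small reaction, and take the conditions that give acceptor-dependent products forward to purification.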